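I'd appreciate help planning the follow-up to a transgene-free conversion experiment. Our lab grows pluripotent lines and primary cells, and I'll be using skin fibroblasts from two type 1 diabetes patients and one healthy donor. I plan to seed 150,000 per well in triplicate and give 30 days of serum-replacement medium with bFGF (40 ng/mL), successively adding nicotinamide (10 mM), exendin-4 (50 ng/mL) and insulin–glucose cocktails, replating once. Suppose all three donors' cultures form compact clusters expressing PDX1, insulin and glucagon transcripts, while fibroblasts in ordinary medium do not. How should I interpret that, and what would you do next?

Let's imagine that we announce conversion and later prove wrong. What could the ordinary-medium control have missed? One candidate is stray pluripotent cells from elsewhere in the lab. Serum replacement with bFGF would favour them, with fibroblasts acting as feeders, while ordinary medium would not, so the control could stay negative.

For that to explain our result, though, live pluripotent cells would have to enter all three donors' cultures, survive as sparse cells and then become pancreatic without the usual directed endoderm induction. A shared handling mistake could reach all three, but these cells survive poorly when isolated, and we would expect recognisable colonies and mixed differentiation. With normal separation of lines, that chain is unlikely, and genotyping the clusters can settle it cheaply.

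The more realistic mistake is reading too much into the markers. Fibroblasts can aggregate in serum-free medium, and sensitive PCR can detect expression far below islet levels. Insulin in the cocktails could also be taken up and mislead later staining or secretion assays, although it cannot itself supply insulin, glucagon or PDX1 transcripts.

We should therefore read the result as induction of a pancreatic endocrine-like expression programme in the donors' cultures, including those from both patients, without yet claiming functional beta cells. Next we would quantify the transcripts against human islets, with no-reverse-transcriptase controls, and stain for C-peptide, glucagon, nuclear PDX1 and NKX6.1 to see how many cells respond and whether they make both hormones. We would then measure C-peptide release at low and high glucose after washout, and check whether the phenotype persists without the inducing factors. Alongside, we would match picked clusters to each donor by STR profile as routine authentication, expecting them to match.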